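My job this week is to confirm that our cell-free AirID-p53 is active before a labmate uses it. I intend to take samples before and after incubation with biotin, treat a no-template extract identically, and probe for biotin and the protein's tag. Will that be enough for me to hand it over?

The AirID that stays blank despite being active is the unfused enzyme, made in bacteria or wheat extract. Mine carries p53, and this fusion does become labelled. The biotin may sit on the bait, but I don't need to locate it to answer the question. I'll find the fusion with the tag antibody and look for a biotin band there that strengthens during incubation and exceeds the control. That shows activity, leaving partner specificity for my labmate's experiment. With that band in hand, I'll pass the preparation on.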